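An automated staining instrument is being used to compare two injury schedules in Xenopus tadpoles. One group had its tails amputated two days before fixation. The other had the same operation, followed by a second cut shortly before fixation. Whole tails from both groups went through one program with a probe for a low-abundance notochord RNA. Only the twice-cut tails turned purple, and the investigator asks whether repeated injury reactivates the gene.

**1. Does a shared program make this comparison fair?**

No. The second cut reopened a notochord that wound epithelium had sealed. Reagents enter those tails more easily, so equal expression could produce exactly this contrast.

**2. How should the instrument be reprogrammed?**

Optimize on the once-cut, healed group. Set proteinase K to 15 minutes, initially at 10 µg/mL and room temperature, and adjust it to expose the notochord while sparing the blastema and epithelium. Set each PBS wash, containing 0.2% Tween, to 10 minutes. Allow around 24 hours in BM Purple plus levamisole, or less if sense controls gain color. Include recut positives under the old and new programs, even if they saturate. Evidence for these times is slim and qualitative, so try a few baskets first.

**3. What would distinguish reactivation from reopening?**

Make the second cut after fixation. Specific staining then indicates RNA that preceded that cut. Verify any remaining difference by hybridizing sections, because the longer program does not guarantee equal penetration.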